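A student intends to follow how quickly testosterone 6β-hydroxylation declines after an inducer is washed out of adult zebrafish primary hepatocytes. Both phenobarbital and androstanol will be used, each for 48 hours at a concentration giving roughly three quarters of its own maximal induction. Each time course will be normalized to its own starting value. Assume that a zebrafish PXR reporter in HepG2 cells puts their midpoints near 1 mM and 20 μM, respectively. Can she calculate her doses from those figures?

She can, as the form of the response shows. For a simple saturating curve, the induced activity above vehicle at concentration C is

E = Emax × C/(EC50 + C),

where Emax is the maximum and EC50 is the midpoint. The fraction of a compound's own maximum is then

f = E/Emax = C/(EC50 + C).

Solving for concentration gives

C = EC50 × f/(1 − f).

With f = 0.75, the dose is three times the midpoint.

The reporter misleads when it is used to compare Emax between these compounds, since phenobarbital peaks below androstanol there and above it in hepatocyte 6β-hydroxylation. But Emax has canceled out of her calculation. She is using both inducers and measuring each against itself, so their relative heights never enter. The only quantity she borrows is EC50, and the reporter is a good guide to inducing concentrations for both.

Her doses are thus 3 × 1 mM and 3 × 20 μM. She should treat with about 3 mM phenobarbital or 60 μM androstanol for 48 hours and begin the washout as planned.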